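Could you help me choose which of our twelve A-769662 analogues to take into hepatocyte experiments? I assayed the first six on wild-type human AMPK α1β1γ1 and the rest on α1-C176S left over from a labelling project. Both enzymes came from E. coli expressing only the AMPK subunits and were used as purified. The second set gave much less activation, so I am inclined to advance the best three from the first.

Hold the shortlist, because your two sets probably met different drug pockets. Bacterial wild-type autophosphorylates roughly half its β1-Serine 108, stabilising that pocket. C176S remains activatable but appears to lack this phosphate, which would make good analogues look weak. Evidence for this is limited, so blot both stocks for pSer108 and total β1.

Then rerun all twelve on one wild-type batch. If you must use both enzymes, treat them with CaMKK2 and MgATP until pThr172 and pSer108 plateau, and confirm comparable A-769662 responses. Choose your three from the new curves.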